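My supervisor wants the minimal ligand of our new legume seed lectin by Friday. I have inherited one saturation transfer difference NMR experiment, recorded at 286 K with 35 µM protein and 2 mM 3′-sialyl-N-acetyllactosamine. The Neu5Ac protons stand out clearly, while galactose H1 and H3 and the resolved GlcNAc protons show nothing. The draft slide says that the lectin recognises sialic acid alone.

That slide goes beyond my evidence. Galactose could provide essential contacts through O4 and C6, whose nearby protons are buried in overlap, while even its linkage proton H3 stays quiet. I will test 2-O-methyl-α-Neu5Ac and the 6′ isomer beside the parent under identical conditions. If all three bind, Neu5Ac suffices. If only the parent does, galactose and its linkage probably matter, and I will report the others as showing no detectable binding at 2 mM. Evidence on how common this is remains thin, so I need those two extra samples.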